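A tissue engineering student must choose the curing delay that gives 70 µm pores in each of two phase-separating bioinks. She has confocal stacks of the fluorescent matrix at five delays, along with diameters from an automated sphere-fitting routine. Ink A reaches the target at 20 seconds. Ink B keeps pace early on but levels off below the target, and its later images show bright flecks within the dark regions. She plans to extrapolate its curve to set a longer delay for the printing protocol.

Question 1. Why might the extrapolated delay be wrong?

The flecks may be matrix droplets trapped as ink B coarsened. Fitted spheres cannot overlap them, however accurate the segmentation. For a spherical pore of diameter D with a central droplet of diameter d, the largest fit is (D − d)/2, with a smaller loss for off-centre droplets. Ink B may already have reached the target, in which case waiting longer would overshoot it.

Question 2. How should she rebuild the curves?

She should examine pore interiors at all depths and delays in both inks, compensate for fading with depth, and segment. That mask is saved for phase fractions.

The decisive step is to label the matrix components in 3D and, in a duplicate, count every island surrounded by pore as pore. Working plane by plane would also remove true struts. She should inspect components at the stack boundary herself and record the volume fraction transferred.

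Using calibrated voxels, she then calculates diameters from both masks for all samples. She must say whether she uses mean local thickness, which is volume-weighted, or twice the maximum distance, which describes only the largest inscribed sphere.

Question 3. What must she confirm before fixing the delay?

Island filling has little experimental backing, so she should compare it with manual wall-to-wall measurements that ignore the flecks. Including fleck-free stacks shows how much the methods differ anyway. Where droplets and walls are inseparable, she should use manual values and label them accordingly.

She also needs pores that fit inside the imaged depth. If they do not, she should acquire deeper stacks or use in-plane widths throughout. Finally, she replots diameter against delay and reads off where each corrected curve reaches 70 µm. If the gap between the inks has closed, ink B needs no extra time.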